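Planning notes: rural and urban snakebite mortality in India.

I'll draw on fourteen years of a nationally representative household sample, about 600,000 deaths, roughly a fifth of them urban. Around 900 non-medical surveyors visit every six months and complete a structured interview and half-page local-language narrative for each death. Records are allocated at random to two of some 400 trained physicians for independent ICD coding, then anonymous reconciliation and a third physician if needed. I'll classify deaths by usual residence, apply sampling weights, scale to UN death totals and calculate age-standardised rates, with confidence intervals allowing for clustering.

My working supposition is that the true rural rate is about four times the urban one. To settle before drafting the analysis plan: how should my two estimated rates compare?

The comparison depends on whether snakebite deaths are recognised and assigned to the right population about equally well in both settings. Interviews without medical records can be unreliable for many causes, but a bite followed by swelling, bleeding or paralysis and death within days is an event that families remember and physicians can readily code. Some night-time krait bites will go unrecognised, lowering both rates somewhat. To change a fourfold contrast substantially, the fraction missed would have to differ greatly between settings, and I have little reason to expect that with the same interview and randomly allocated coders.

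Villagers who die in city hospitals will still count as rural because I am using usual residence. Weighting and age standardisation deal with the sample design and differing age structures, while scaling to UN totals mainly changes the absolute level of both rates.

Precision will be set by the urban count. If snakebite causes roughly 0.5% of deaths, I should have about 3,000 cases, of which roughly 200 would be urban. That gives a 95% interval of roughly 15% either side of the ratio, perhaps 20% with clustering, which is ample for a difference this large.

If my supposition is right, the estimated rural rate should be about four times the urban rate, with an interval of roughly 3.3 to 4.9 and clear separation between the two.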